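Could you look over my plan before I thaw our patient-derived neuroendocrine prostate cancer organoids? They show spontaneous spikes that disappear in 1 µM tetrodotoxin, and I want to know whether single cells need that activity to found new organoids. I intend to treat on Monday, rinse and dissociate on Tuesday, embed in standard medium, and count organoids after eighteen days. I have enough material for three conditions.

Keep tetrodotoxin present for all eighteen days, and confirm that spiking stays suppressed. Cells silenced for a day can compensate and become hyperactive once rinsed, so your schedule could stimulate them and reverse the answer.

Use your three conditions for vehicle, continuous drug and Monday-only treatment. Judge the need for firing by comparing continuous drug with vehicle, and treat extra organoids after rinsing as possible stimulation. This rebound is unconfirmed in prostate cells, so check the activity marker phospho-CREB before treatment, during it and several times afterwards.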